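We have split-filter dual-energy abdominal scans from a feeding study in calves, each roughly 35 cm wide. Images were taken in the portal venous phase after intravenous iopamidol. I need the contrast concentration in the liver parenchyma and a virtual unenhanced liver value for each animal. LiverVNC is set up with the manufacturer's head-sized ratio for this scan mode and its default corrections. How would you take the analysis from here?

Use the standard workflow. What decides this is the substance being separated, and iopamidol is an iodine agent. The software expects a head-sized iodine ratio and adapts it to the body, so your setup is appropriate.

I would answer differently if you were extracting calcium, whose ratio is less sensitive to size. In an abdomen, the same correction can send split-filter calcium values to either extreme, while sequential 80/140 kV scans keep some calcium and come out some 20% short. You would then measure the size dependence first, as it can be downward for split-filter and upward for sequential acquisitions.

For your calves, keep the beam-hardening correction enabled and the ratio unchanged. Substituting a calf-sized ratio would allow for size twice. Draw several regions in each liver, clear of large vessels, ribs and streaks from gut gas. Average the iodine concentrations, then copy those regions to the virtual non-contrast series for the unenhanced values. Before comparing feeding groups, confirm that contrast dose per kilogram and scan delay were consistent.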